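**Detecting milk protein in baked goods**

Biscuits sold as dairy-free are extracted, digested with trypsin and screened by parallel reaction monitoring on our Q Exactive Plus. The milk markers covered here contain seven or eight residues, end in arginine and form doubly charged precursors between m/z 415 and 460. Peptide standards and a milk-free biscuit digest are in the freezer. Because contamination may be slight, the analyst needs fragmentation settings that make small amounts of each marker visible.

1. **Run the standards at a direct collision energy (CE) of 10.** The instrument goes no lower, yet short markers of this type generally yield most at 10-12. Converting the usual normalized setting of 27 with 27 × (m/z ÷ 500) × 0.9 gives about twice that. Trimming a few units from the converted value still wastes signal.

2. **Continue through 12, 14 and upward until the response plainly weakens.** The expected range comes from a small set of peptides on one instrument, and climbing catches exceptions.

3. **Plot roughly ten leading fragments, separately and added together.** A steady downhill line does not mean that the series failed. Accept 10 and note that it is the instrument's boundary, as the ideal energy might lie beneath it.

4. **Spike the blank biscuit digest and select an interference-free quantifier.** Food components can overlap intense fragments. Use the energy that suits the clean ion, provided the qualifiers still support ion ratio checks.

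5. **Verify against normalized energy 27 in triplicate.** This shows whether each marker has actually benefited before screening begins.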